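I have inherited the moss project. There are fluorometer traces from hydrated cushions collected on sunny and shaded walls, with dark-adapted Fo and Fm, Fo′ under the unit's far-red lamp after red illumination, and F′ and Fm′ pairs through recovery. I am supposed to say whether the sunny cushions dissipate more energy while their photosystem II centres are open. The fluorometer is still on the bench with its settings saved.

Each number in these traces is fluorescence yield multiplied by the strength of the measuring light. Fo was taken without far-red and Fo′ with it, and an internal far-red lamp can push that light up. I could mistake a well-quenched cushion for a weakly quenched one.

So I need something fluorescent that cannot respond physiologically, which rules out moss. I'll toggle far-red over an inert standard, take g = on/off, and divide the far-red readings by g. A non-fluorescent blank will expose any offset.

Then I'll subtract photosystem I throughout and compute (Fo/Fo′ − 1) × Fm/Fo. I don't know that the usual 30% of Fo suits moss, so I'll vary it.

Could quenching have faded while centres reopened? I can check by plotting Fm/F′ − 1 against Fm/Fm′ − 1, cushion by cushion, since those readings are practically simultaneous. I'll keep only reopened points without actinic light. The slope estimates open quenching over closed quenching, so it should equal my direct value divided by Fm/Fm′ − 1.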